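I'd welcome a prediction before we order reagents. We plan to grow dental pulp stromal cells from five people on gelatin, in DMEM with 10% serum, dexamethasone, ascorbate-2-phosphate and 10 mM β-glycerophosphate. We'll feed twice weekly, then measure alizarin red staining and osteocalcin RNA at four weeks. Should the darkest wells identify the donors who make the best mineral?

Many would worry about vitamin C decaying between feeds, but you have chosen its stable derivative.

I would look instead at the generous supply of a building material. Ordered growth often does best at moderate supply, because a surplus lets disordered material accumulate. Coatings meant to guide enamel regrowth can look useless in concentrated mineral solutions, probably because spontaneous precipitation buries their effect.

Your building material is the phosphate freed from β-glycerophosphate, largely by the cells' alkaline phosphatase. In marrow stromal cultures, that release varies with donor, culture age and feeding, and free phosphate itself shifts osteocalcin. I suspect the same in pulp cells. Your darkest wells might then hold the most precipitate, and you would overrate those donors. Even for marrow cells, findings differ between labs, so test this.

Run a second arm with β-glycerophosphate replaced by 3 mM sodium phosphate, diluted 1:100 from a 0.3 M stock at pH 7.4. Treat that as a starting dose to retitrate for pulp, and assay spent medium to see whether phosphate holds steady. For RNA, include induced wells without added phosphate. Wash the mineralized layers in Tris-buffered saline, extract in 1 M hydrochloric acid, and measure calcium and phosphate colorimetrically. A molar ratio well below bone's 1.63 flags probable precipitation, which staining and even infrared spectra can miss.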